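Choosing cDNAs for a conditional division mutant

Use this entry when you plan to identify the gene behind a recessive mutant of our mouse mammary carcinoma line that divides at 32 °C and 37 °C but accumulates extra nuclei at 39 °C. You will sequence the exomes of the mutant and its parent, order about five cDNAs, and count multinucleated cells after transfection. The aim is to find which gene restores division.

1. List homozygous variants absent from the parent, **keeping truncations as well as missense changes**. This choice matters most. A search for a heat-labile missense protein can discard the answer, because complete gene loss also causes temperature sensitivity. Mouse FM3A cells without DIAPH3 divide normally at 32 °C and become multinucleated at 39 °C.

2. Retain genes that seem dispensable in standard culture. The sharp rise in multinucleation in those cells does not appear at 37 °C, so ordinary growth would not reveal the requirement.

3. Shortlist genes involved anywhere in cell division, since mutants sharing a causal gene can fail at different stages. This can bring dozens of variants down to a handful, though it has not been measured against other ways of ranking them.

4. Compare each wild-type cDNA with empty vector at 32 °C and 39 °C, scoring growth and nuclei per cell. Confirm expression so that a negative result means something. If an expressed cDNA does not rescue, move to other candidates.

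5. When a truncated gene's cDNA rescues, blot mutant and parent grown at 32 °C. Use an antibody that binds upstream of the truncation, because one binding downstream would miss a fragment. A surviving fragment could be heat-labile, while absent protein suggests a null.

6. Knock out that gene in the parent, recovering clones at 32 °C so that sensitive cells survive. Test them at both temperatures with and without the cDNA. A defect at 39 °C that the cDNA reverses shows that loss is sufficient, although it does not explain why warm cells need the gene.

7. If the knockout does not behave this way, investigate the fragment or additional mutations. If it does, record gene loss as sufficient for the phenotype and freeze the knockout with its rescued partner.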